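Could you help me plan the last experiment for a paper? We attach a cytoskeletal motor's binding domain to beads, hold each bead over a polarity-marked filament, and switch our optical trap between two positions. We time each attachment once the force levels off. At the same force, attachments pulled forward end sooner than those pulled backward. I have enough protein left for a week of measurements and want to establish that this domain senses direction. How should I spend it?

Spend it on slow ramps with that same preparation. Switching the trap can briefly load the bond at thousands of piconewtons per second, so matched plateau forces may hide an effect of loading history. Jumps can produce an asymmetry that vanishes under gentle loading, and more jumps won't expose that.

1. Fix the trap and sweep the stage both ways, with stiffness times speed near 5–6 pN/s.
2. Accept only attachments starting at zero force.
3. Fit the final 200 ms before each rupture to obtain the real loading rate, r(F).
4. For each direction, compute the release rate k(F) = r(F)p(F)/S(F), where p is the rupture-force density and S is the surviving fraction.
5. Bootstrap intervals and compare the force distributions with a Kolmogorov–Smirnov test.
6. Overlay ramp and jump rates, one direction at a time.

Include nucleotide-free dynein motor domain, which should hold harder backward. If your protocols agree, keep the jumps. Otherwise, report protocol dependence and vary the rise time. The evidence for this problem covers one dynein fragment, so let your overlay decide.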